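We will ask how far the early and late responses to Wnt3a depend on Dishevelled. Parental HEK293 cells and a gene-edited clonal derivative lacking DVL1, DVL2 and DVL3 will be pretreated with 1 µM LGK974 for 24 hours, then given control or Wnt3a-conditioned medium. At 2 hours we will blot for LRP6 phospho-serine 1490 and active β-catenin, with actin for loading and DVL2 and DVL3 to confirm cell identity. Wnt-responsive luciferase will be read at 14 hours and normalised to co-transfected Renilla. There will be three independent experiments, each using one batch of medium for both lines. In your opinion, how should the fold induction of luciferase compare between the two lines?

The obvious expectation is strong induction in the parental cells and essentially none in the knockout. Dishevelled links Wnt-bound Frizzled and LRP6 to inhibition of the β-catenin destruction complex. With all three paralogues gone, none remains to compensate, so β-catenin should continue to be degraded despite Wnt3a.

Fold induction could mislead if the lines had very different baselines. For example, endogenous Wnt signalling might raise the parental baseline and compress its response. However, 24 hours of LGK974 suppresses secretion of the cells' own Wnts while leaving the added Wnt3a active. Sharing each batch of medium removes differences in ligand potency, and Renilla corrects for transfection efficiency. An edited clone can also have quirks of its own, but these would have to bypass Dishevelled in a Wnt-dependent way to restore induction, which is unlikely.

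Could some early receptor activity survive and build into a late response? A little LRP6 phosphorylation might be detectable at 2 hours, but without Dishevelled it should not produce the sustained β-catenin accumulation needed to drive the reporter.

The straightforward expectation therefore holds. Parental cells should show robust induction, roughly tenfold or more depending on the reporter and medium, while the triple knockout should stay at about onefold relative to its own control.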